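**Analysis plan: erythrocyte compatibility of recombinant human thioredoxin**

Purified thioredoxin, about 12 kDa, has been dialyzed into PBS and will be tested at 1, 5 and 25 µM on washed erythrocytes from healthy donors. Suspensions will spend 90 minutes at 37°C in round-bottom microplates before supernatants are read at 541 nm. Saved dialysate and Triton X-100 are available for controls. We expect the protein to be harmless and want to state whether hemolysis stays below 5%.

**Reference.** Bovine serum albumin (BSA) in the saved dialysate will define 0% lysis. Dialysate alone can let washed cells lyse at a rate that added protein would reduce, so subtracting it could erase weak thioredoxin activity. Because BSA is over five times heavier, each dose will have both molar and mass matches.

**Calculation.** Every plate will carry thioredoxin, BSA, dialysate and Triton wells, with a time-zero sample. From the absorbances, we will compute 100 × (A_thioredoxin − A_BSA) / (A_Triton − A_BSA) for each donor and each match. Dialysate will be tabulated separately, since its gap from BSA cannot be predicted.

**Run quality.** A marked rise in BSA wells from time zero will prompt a repeat with fresher cells, retitrated BSA or a shorter incubation.

**Decision.** The claim requires values below 5% against BSA. Equality with dialysate will not qualify. A slight excess will count as activity only if it grows with dose and persists against a second inert protein, because thioredoxin could simply be less protective than albumin.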